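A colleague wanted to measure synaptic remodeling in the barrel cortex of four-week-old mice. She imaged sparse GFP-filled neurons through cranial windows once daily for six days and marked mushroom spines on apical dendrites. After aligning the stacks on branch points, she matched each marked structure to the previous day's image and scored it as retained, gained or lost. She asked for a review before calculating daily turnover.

Her approach is appropriate. Matching across days becomes misleading when the objects can relocate between sessions. That happens with presynaptic vesicle puncta in developing axons, where even large clusters slide along the shaft, split and merge within minutes. One surviving cluster can then be entered as both a disappearance and an arrival.

She scored dendritic spines, however. A spine can change shape, but its neck stays attached at essentially the same place on the dendrite. Position is therefore a sound guide to identity, and she has no need to substitute net counts or collect rapid movies.

She should go ahead with the ordinary calculation. For each pair of days, the gain fraction is new spines divided by the earlier total, and the loss fraction is missing spines divided by that same total. Turnover is (gained + lost)/(N₁ + N₂), where N₁ and N₂ are the two daily counts. As usual, she should compare only segments clearly resolved in both sessions, state the imaging interval and summarize the results by mouse.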